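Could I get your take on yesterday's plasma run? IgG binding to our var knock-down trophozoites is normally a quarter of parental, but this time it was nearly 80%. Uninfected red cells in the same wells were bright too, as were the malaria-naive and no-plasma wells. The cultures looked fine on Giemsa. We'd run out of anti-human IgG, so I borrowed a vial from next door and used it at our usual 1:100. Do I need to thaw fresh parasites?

No, keep your cultures. Bright no-plasma wells and uninfected cells point to the borrowed secondary. Adding the same background to both lines pushes their ratio towards 100%.

1. Most likely, 1:100 is too concentrated for this vial, or it contains aggregates. Spin it at about 12,000 g for 10 minutes and titrate the supernatant.
2. It may cross-react with human red cells. Check the label and switch to a cross-adsorbed, Fc gamma-specific antibody, or preabsorb it with washed uninfected cells.
3. It may be a different conjugate, so confirm that the fluorophore suits your settings and compensation.

Before using more study plasma, test 1:100 to 1:1,600 in doubling dilutions on parental cells with your positive pool, naive plasma and no plasma. Include a well without secondary, which should be dark. If it isn't, look at DNA dye spillover and instrument settings. Choose the dilution that best separates positive from naive while leaving uninfected cells near baseline. If none does, wait for your usual antibody.

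I'd repeat yesterday's run, since subtracting that much background is unreliable. First confirm that your positive pool gives roughly a quarter of parental on the knock-down again. Only if it stays high with clean controls would I check drug selection and thaw fresh parasites.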